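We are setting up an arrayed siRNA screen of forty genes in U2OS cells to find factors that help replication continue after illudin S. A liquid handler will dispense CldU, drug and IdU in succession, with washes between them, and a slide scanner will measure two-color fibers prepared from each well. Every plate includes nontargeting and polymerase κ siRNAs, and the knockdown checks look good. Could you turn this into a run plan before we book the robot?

Book enough time for the plates to return to the incubator for about three hours between drug removal and IdU. The replication defect continues to develop after illudin S is washed away, probably because the compound has to be reduced before it can form adducts. If the robot moves straight to IdU, real hits may look like your nontargeting wells.

Program the run as follows, allowing five hours plus washes.

1. Dispense 25 µM CldU in drug-free medium, incubate for 30 minutes and wash. This records each well's baseline.
2. Add 50 ng/ml illudin S or vehicle for one hour. Every siRNA needs both treatments.
3. Wash, add medium containing neither drug nor label, and incubate for three hours. Stagger dispensing so that all wells wait equally long.
4. Dispense 250 µM IdU and incubate for 30 minutes.
5. Wash with cold PBS and collect the cells for fiber preparation.

The scanner settings must change too. Over four unlabeled hours, forks travel, finish and newly start, so a filter for two-color fibers would reject the tracks you need. Have it measure each color on its own, without linking nearby tracks. Inspect the two distributions and score each well as its median IdU length divided by its median CldU length.

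Vehicle scores should be close to one. Drug-treated nontargeting wells may be as well, so accept a plate only if its polymerase κ wells show clear shortening. Candidates are knockdowns that reproducibly lower the score with drug more than the nontargeting siRNA does.

Before the full screen, run the two control siRNAs with waits of zero, one and three hours, and use the shortest that separates them clearly. Support for three hours is limited, and activation capacity differs among cell lines. Do not let plates queue for much longer, because by around six hours collapsed forks may contribute to the result.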